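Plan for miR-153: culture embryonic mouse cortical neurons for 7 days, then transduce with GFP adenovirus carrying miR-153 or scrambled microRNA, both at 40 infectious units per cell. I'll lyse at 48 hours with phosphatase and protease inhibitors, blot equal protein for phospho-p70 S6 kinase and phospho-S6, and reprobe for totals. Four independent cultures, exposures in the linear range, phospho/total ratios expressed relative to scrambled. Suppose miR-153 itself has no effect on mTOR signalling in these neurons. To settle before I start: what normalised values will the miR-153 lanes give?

Because you divide by the scrambled lanes, the result depends on whether that control is a fair baseline. A scrambled microRNA has its own seed sequence and could repress something that supports mTOR signalling, making an inactive miR-153 look stimulatory. To produce an apparent 1.5-fold increase, though, it would have to lower phosphorylation by a third. Incidental seed matches usually cause modest repression of scattered transcripts, and nothing you describe suggests that this sequence hits the pathway. It is possible for a particular construct, but it isn't the outcome to expect.

Adenoviral transduction, GFP expression and the load on microRNA processing could also alter signalling, and adenoviral vectors can stimulate PI3K and mTOR. Both arms receive the same type of vector at 40 infectious units per cell for the same time, however, so these effects should largely cancel. You would need a substantial mismatch in titre or preparation toxicity to separate them, which would probably show up in GFP expression or neuronal health.

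Reprobing can leave some phospho signal in the total measurement, since the bands coincide. That tends to compress real differences, and it won't create one between samples with the same phosphorylation that are handled on the same membrane.

With miR-153 having no effect, expect normalised values of about 1.0 for both phospho-p70 S6 kinase/total and phospho-S6/total. As a rough guide, individual cultures might fall between 0.8 and 1.2, with the mean of four closer to 1 and no consistent direction. The plan is sound as it stands.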